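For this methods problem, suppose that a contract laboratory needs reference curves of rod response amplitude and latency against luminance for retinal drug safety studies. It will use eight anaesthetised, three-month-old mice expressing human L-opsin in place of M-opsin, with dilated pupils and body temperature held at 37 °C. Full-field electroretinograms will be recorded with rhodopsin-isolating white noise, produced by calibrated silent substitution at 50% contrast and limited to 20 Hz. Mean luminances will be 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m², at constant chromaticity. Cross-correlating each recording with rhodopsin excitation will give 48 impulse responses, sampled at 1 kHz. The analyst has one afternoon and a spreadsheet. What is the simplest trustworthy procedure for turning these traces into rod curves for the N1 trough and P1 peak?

We could simply take each trace's minimum and following maximum, but first we should ask whether those represent the same response at every luminance.

The L-opsin substitution separates cone and rod spectra well, and calibration at constant chromaticity supports the isolation. Dilation and temperature control remove two further sources of drift. The 20 Hz limit broadens the peaks equally throughout, and 1 kHz sampling is ample, so we need no fitting or extra filtering.

However, isolating rhodopsin only fixes where the signal starts. In dim light it travels mainly through rod bipolar cells, while in brighter light more passes through gap junctions into faster cone pathways. These contributions can partly cancel at the cornea, and any residual cone response could matter more as rods desensitise. Our gap between 0.6 and 2.5 cd/m² might hide such a transition. One search window could then pick different waves on either side, producing a misleading latency curve.

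So we should first plot six panels, each overlaying the eight mice and their mean. From each mean we identify N1 and P1 and fix search windows for that luminance. Using MIN, MAX and MATCH on individual traces, we measure N1 from baseline, P1 from the N1 trough, and both latencies from zero lag. Peaks at a window edge, or indistinguishable from noise at lags outside the response, are reported as unresolved and get no latency. We then plot means, standard deviations and animal counts against log luminance, joining points only where the waveforms correspond.

We can be confident in that afternoon's procedure, and fairly sure the lower three levels will form one rod curve. The upper three may well need a separate curve, labelled as responses to rhodopsin-isolating stimulation, and we should let the overlays decide that.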